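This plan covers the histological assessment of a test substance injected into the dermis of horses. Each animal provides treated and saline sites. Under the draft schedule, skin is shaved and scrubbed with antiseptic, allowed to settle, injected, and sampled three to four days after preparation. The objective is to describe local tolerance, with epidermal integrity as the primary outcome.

The schedule needs amending to protect the primary outcome. Several days after shaving and scrubbing, outwardly healthy horse skin may still have microscopic ulcers and dermatitis. Controls would share this injury, which could obscure damage from the substance.

Preparation. Sites will instead be gently clipped, with shaving deferred until immediately before biopsy so that inflammation has little time to arise. This change has not been validated, and scrubbing may itself contribute, so preliminary biopsies will check that the epidermis stays intact.

Controls. Cleaning and anaesthesia will be uniform across injection sites. Each horse will also supply an untouched sample and a prepared sample without injection. Separate animals will receive only vehicle, to help identify systemic effects.

Measurement. Coded sections will receive separate epidermal, papillary and reticular scores, supplemented by dermal myeloid cell counts. Contrasts will be made within horse.

Interpretation. The condition of control epidermis will be reported first. A treatment effect requires ulceration above that level. Wherever controls are ulcerated, an absence of difference will not be accepted as evidence of epidermal tolerance.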